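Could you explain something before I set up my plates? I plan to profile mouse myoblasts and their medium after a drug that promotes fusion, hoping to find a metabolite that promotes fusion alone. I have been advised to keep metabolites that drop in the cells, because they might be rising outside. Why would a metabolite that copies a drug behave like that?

The cause is unsettled: cells may secrete it, or leak it after drug damage. A cellular level reflects synthesis and uptake minus consumption and export, so it cannot reveal flux. In human preadipocytes, a metabolite can fall inside, rise outside below the usual intensity threshold, and still mimic the drug. Assume falling metabolites remain candidates in myoblasts too. Adding them tests activity under either explanation. Keep both directions, inspect the raw medium files, and first titrate those changed by your drug but not by a related drug that fails to promote fusion.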